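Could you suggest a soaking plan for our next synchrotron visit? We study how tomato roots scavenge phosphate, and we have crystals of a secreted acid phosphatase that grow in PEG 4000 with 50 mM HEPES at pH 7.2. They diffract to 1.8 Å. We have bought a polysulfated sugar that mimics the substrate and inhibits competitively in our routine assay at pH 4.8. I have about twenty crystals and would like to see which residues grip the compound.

Choose the soaking pH before you spend any crystals. A highly charged mimic can weaken a hundredfold across two or three pH units, so adding yours to the HEPES drops could leave the site empty. One possible reason is that sulfates stay ionized, so neighboring carboxylates must take up protons before binding is favorable.

Measure IC50 at fixed substrate concentration from pH 7.2 down to about 3, as far as activity allows. Measure Km at each value too, and compare Ki = IC50/(1 + [S]/Km).

Keep growing crystals as you do now, but move them to the most inhibitory pH they survive. Make that solution fresh, with your PEG, roughly 0.5 M buffer and nearly saturating inhibitor. The heavy buffering stops the compound and carried-over liquor from moving the pH. Begin with 10–25 minutes, then cryoprotect with pH, buffer and inhibitor unchanged. Accept a complex only if an omit map shows the whole sugar.

This approach has little testing across enzymes, so let your curves decide. If binding is already tight at 7.2, soak there.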